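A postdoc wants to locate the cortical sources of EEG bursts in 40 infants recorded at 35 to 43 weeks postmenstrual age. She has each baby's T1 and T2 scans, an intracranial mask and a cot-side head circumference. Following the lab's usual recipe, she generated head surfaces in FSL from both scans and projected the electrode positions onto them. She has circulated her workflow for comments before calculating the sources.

Replace the scalp surfaces with ones thresholded from T1, then project the electrodes again. In newborns, Betsurf can perform considerably worse with two contrasts than with T1 alone. Average error may almost double, and the 95th percentile may rise by more than that. Her oldest infants are at risk too. Wherever the surface strays, electrodes sit at the wrong distance from the brain, and the source calculation inherits the mistake. Simply dropping T2 recovers average accuracy, but Betsurf can still miss by around a centimetre in places. Thresholding tends to limit those extremes.

The revision should proceed as follows.

1. Set aside scans with incomplete scalp coverage or outlines altered by motion or swelling. If acquisition targeted the brain, cropping alone could remove about half.
2. Find the T1 cutoff giving the largest w0 × w1 × (m0 − m1)². Each w is the proportion of voxels on one side of the cutoff, and each m is that side's mean brightness.
3. Fill the resulting mask in the three orthogonal planes and take its one-voxel edge. Subtract brain and cerebrospinal fluid from the solid head to get a combined skull and scalp compartment.
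4. Run T1-only Betsurf as the alternative.
5. Draw reference outlines for about three babies in each of four age groups. Ask other raters to redraw two, establishing the error floor.
6. Compute nearest-boundary distances to and from those outlines. Chart every baby's mean, 95th percentile and maximum by age, and let the tails decide between methods with close means. Restore T2 only if it measurably improves the fit.
7. Confirm that model circumferences track the cot-side values without running consistently large or small.

The expected gains are approximate, because the evidence is sparse and references drawn on T1 may flatter T1 methods. This review concerns the outer scalp only. If her model needs an inner skull surface or a separate bone compartment, T2 may still contribute there.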